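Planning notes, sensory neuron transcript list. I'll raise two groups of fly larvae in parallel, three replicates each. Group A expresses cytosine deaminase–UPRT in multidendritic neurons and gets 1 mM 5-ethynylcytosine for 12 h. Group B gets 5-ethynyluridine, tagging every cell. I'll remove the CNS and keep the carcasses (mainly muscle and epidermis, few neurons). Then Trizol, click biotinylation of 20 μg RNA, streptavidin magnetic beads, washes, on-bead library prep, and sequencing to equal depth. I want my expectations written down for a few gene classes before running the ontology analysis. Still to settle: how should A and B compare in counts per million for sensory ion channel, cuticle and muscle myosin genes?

I picture a sensory neuron in a feeding larva. Ethynylcytosine arrives, the two enzymes turn it into a usable nucleotide, and tagged transcripts accumulate for 12 hours. Dissection injures the cell, but a few cold minutes before Trizol add little to that pool, and both groups get the same handling, so I am still reading the fed state.

Next I follow an untagged myosin transcript. It vastly outnumbers the neuronal messages and may cling to a bead through the washes. Could that fake neuronal enrichment? Such carryover resembles whole carcass RNA, which is roughly what B contains, so it mostly pulls ratios towards one. It has no reason to favour sensory channels. To erase the contrast it would have to make up nearly all of A, which is unlikely with stringent streptavidin washes. Even if half of A were background, myosin would fall roughly twofold and neuronal genes would remain strongly enriched.

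I therefore expect sensory channel genes such as ppk to have clearly higher counts per million in A, and cuticle and muscle myosin genes to be higher in B. Those abundant transcripts will still appear in A, and the ratios will describe relative shares of tagged RNA.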